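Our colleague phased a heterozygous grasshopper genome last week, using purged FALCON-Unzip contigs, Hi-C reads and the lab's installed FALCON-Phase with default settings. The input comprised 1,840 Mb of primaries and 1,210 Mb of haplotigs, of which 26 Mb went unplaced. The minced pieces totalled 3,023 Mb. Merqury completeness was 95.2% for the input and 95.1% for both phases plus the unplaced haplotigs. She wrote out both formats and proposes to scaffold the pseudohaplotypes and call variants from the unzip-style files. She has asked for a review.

Her run can be used as it stands. The thing to check in this pipeline is whether placement has cut haplotigs down to their aligned spans. When haplotypes differ structurally, ends that fail to align can vanish during mincing, and the remedy is to make placement report each haplotig from zero to its full length.

Her totals show that this loss is negligible here. The combined input was 3,050 Mb. Subtracting the 26 Mb of unplaced haplotigs leaves 3,024 Mb, and mincing returned 3,023 Mb. Only about 1 Mb is unaccounted for, and the nearly unchanged k-mer completeness agrees. Editing the script and phasing again would recover almost nothing.

She should proceed with scaffolding and annotating the pseudohaplotypes. Her choice of unzip-style haplotigs aligned to the phased primaries is also right for variant calling, since pseudohaplotypes repeat primary sequence wherever no haplotig exists. She should keep the unplaced haplotigs with the release and, as usual, support any claimed gene absence with read depth and reads across its breakpoints.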